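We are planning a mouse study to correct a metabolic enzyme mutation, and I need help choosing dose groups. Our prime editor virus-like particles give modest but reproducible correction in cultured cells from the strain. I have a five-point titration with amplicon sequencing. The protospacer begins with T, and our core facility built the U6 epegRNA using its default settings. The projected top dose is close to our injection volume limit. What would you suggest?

Ask the core for the guide map before fixing any doses. Its defaults may have placed a G before your T, making the spacer 21 nucleotides long. With briefly active, particle-delivered editor, that can sacrifice around three- to fivefold in editing, probably in part because the guide loads less well. Extrapolating your present curve could commit animals to an unnecessarily weak preparation.

If the G is there, proceed as follows.

1. Request two 20-nucleotide spacers, one retaining the native T and one exchanging it for G. Have the core verify that the backbone does not lengthen either.
2. Make and concentrate these beside the current construct.
3. Repeat your titration in replicate with matched particle counts, harvesting at about 72 hours.
4. Score correct reads without indels as a share of all aligned reads, and select the guide using unsaturated doses.

Base a small dose-finding pilot on that guide. Do not simply divide your planned dose by five, because the benefit varies by sequence and the supporting evidence is limited to a few targets in culture.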